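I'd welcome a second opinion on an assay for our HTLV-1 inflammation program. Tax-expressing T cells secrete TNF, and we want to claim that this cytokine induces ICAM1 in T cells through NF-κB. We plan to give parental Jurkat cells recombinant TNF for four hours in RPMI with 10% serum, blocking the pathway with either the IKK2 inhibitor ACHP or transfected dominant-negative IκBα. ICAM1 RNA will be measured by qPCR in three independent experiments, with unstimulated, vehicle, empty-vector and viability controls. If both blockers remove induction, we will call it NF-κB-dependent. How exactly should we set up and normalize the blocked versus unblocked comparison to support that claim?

Jurkat cells generally activate NF-κB well in response to TNF, and four hours is reasonable for ICAM1 RNA. Parental cells lack Tax, so it cannot confound the response. ACHP could have other targets, but agreement with dominant-negative IκBα makes that a small concern, and viability is covered.

What needs thought is the denominator. Either blocker could lower resting ICAM1, while transfection itself could shift it. If I compared blocked, stimulated cells only with unblocked, resting cells, a lower baseline could look like lost induction even with the fold response intact. Each blocker therefore needs its own unstimulated partner.

That gives eight conditions: vehicle, ACHP, empty vector and dominant-negative IκBα, each with and without TNF. I would add ACHP or matched solvent about an hour beforehand and keep it present. For the genetic arm, I would use equal DNA amounts, allow about a day for expression, and split each transfection just before stimulation. Jurkat transfection is often incomplete, and untransfected cells would still respond, so I would enrich both vector groups identically using a cotransfected marker unless efficiency is already high.

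For each sample, I would subtract the mean Ct of two stable reference genes from the ICAM1 Ct. Unstimulated ΔCt minus stimulated ΔCt then gives log2 induction within each pair. The test is whether that induction is smaller with ACHP than with vehicle, and smaller with dominant-negative IκBα than with empty vector, paired across the three independent experiments. Plotting all four conditions in each arm against its unblocked resting control will keep baseline shifts visible.

I expect this design to work and would go ahead. If both blockers bring their own TNF response close to onefold while the controls induce clearly, that supports NF-κB-dependent induction of ICAM1 RNA by TNF in Jurkat cells.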